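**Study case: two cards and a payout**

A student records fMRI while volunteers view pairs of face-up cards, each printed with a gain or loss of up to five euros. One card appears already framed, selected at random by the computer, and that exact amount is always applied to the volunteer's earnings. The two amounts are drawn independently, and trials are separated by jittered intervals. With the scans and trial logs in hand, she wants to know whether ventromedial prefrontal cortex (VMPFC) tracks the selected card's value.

**Question 1. When can an apparent value response in VMPFC reflect confidence instead?**

This can happen when participants make their own choices while learning which option is better. As the chosen option's estimated value increases, so does their belief that they chose correctly. Because VMPFC activity correlates with that belief, a model containing only value may credit value with both effects. Such tasks call for a confidence rating on each trial, entered alongside value with both variables z-scored.

**Question 2. Does the student need to repeat her experiment with ratings?**

She does not. The computer makes the selection, so volunteers have no decision whose correctness they could judge. The amounts are also visible and guaranteed, which means that certainty about the payout does not grow with its size. Asking whether they chose the better card would make no sense, and she can use the data she has.

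**Question 3. How should she analyse the data, and what can she conclude?**

She should run a conventional parametric analysis.

1. Take the selected and unselected amounts from the logs, coding losses as negative. No learning model is needed because the values are printed.
2. Z-score each variable within participant and run, keeping gains and losses together.
3. Enter both as modulators of card onset, with serial orthogonalisation off, and convolve with the haemodynamic response.
4. Add head-motion covariates, filter out slow drift, and fit each volunteer's general linear model.
5. Average the selected-amount coefficient over a VMPFC mask defined independently of these data.
6. Test those averages against zero with a one-sample t-test.

A reliably positive effect supports the reading that VMPFC tracks the monetary value of the assigned card. It applies to known payouts, and leaves open what the region computes when people must learn and choose for themselves.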